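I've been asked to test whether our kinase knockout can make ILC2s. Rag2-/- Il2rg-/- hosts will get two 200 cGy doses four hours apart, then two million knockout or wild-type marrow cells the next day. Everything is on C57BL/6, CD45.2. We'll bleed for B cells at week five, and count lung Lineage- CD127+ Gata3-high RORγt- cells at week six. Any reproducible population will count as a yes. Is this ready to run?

The obvious worry is a failed graft, but the bleed covers that, since these hosts can't make B cells.

What bothers me more is that we're scoring presence against an assumed zero, with nothing to show where a cell came from. A system described as lacking something may still contain things that resemble it. Unless I measure that baseline, it gets added to whatever I put in, and a true nothing reads as a little.

Our assumed zero is the host lung. If the knockout has a complete block, a few host cells in my gate would have me write "reduced, but still able to develop". They could turn up in every mouse, so reproducibility wouldn't save me.

And Rag2-/- Il2rg-/- lungs can hold immature Lineage- CD127+ cells, including Gata3-high ones, so our gate doesn't establish donor origin. Not every lab sees them, and the evidence comes from unirradiated mice, but I can't assume that irradiation clears them. I need to look in ours.

So it isn't ready. I'll add hosts that get both radiation doses and no marrow, and stain them with the others. I'll also require ST2 and CD25 after the Gata3 gate, because the host cells lack both. That gate should be essentially empty in the no-marrow group and well filled in wild-type recipients. A yes will mean ST2+ CD25+ cells clearly above background, in number as well as frequency. If the knockout gives only Gata3-high cells without those markers, I'll report it as inconclusive until I've sorted and genotyped them.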